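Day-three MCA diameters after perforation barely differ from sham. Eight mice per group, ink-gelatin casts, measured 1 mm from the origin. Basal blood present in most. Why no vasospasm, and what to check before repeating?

My best bet is that the casting or single measurement point is hiding the narrowing. Mouse vasospasm is often only 10 to 30 percent and patchy, so eight per group can miss it.

1. Casting may have distorted the diameters. High pressure distends vessels, while cooling gelatin fills them unevenly. Perfuse at a controlled 60 to 80 mmHg, fix before casting, keep the gelatin at 37°C and chill overnight before dissection.
2. You may have missed the affected segment. Measure blind along the distal ICA, proximal MCA and ACA on both sides, comparing minimum and mean diameters.
3. The bleeds may have been mild, especially if severely affected mice died early. Basal blood alone says little about severity. Confirm each perforation by ICP or a steep Doppler fall, grade the clot and set exclusions beforehand.
4. Narrowing may have peaked earlier in your preparation, so add a group at 6 to 24 hours.

Start by remeasuring your existing images and plotting diameter against clot grade. Widely scattered sham values implicate casting, while narrowing only beside heavy clot implicates severity. Also check that the sham filament stopped short of perforating.

Then cast three or four naive mice to establish repeatability and calculate your group size. If consistent casts and confirmed bleeds still show nothing, try in vivo vessel imaging or blood injection, which standardizes clot volume.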